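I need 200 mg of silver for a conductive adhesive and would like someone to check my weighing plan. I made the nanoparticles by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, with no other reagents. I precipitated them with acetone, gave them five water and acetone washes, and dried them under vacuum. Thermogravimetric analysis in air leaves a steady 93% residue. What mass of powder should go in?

The standard calculation counts the residue as silver, and its weakness is that any salt surviving the furnace gets counted too. That matters when particles are reduced with sodium borohydride and collected with acetone. Sodium borate can then precipitate alongside them through repeated washes, making even a level plateau only an upper limit on silver.

Your reducing agent was ethylene glycol, and nothing in the flask supplied boron or sodium. There is no borate to correct for. Leftover glycol evaporates, nitrate decomposes and the polymer burns away in air, so it is reasonable to read your residue as silver.

1. Confirm that the 93% comes from the final plateau, after the polymer has finished burning.

2. Divide the silver you need by that fraction: 200 mg / 0.93 gives about 215 mg of powder.

3. Weigh the powder in the same dry state as the portion you analysed, since the polymer takes up moisture.

You can go ahead and mix the adhesive with 215 mg.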